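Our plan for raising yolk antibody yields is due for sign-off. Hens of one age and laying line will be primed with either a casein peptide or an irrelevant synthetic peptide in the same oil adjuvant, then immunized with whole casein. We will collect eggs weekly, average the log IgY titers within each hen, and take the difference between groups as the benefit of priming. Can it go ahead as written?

Counting eggs as independent replicates is the familiar trap, but we are using one value per hen.

I am less comfortable that the word "irrelevant" is our only assurance that the comparison treatment does nothing. Anything given to an animal may change it, and if the benchmark sinks, whatever stands beside it seems to rise.

Should the synthetic peptide dampen anti-casein IgY, we would announce a better yield without gaining any antibody. I can't say that hens behave this way. There is limited evidence in mice, however, that an unrelated peptide can reduce the response to a subsequent protein roughly threefold, for uncertain reasons, without resembling the antigen or looking immunogenic after priming.

Before signing, I'll ask for concurrent hens primed with adjuvant alone and put through the same casein schedule. Without them we cannot tell help from the casein peptide apart from harm by the control. We'll estimate all three contrasts with Tukey intervals. Real enhancement should put the casein-peptide hens above both other groups. If they match the adjuvant-only hens while the synthetic-peptide hens lag, we'll report that the control suppressed the response.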